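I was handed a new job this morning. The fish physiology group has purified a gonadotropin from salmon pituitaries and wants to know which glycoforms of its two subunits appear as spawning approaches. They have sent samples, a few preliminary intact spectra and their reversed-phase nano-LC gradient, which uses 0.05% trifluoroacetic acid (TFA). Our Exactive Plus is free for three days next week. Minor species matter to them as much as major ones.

I should acquire with All Ion Fragmentation (AIF) at its lowest setting, 10 eV, and drop TFA altogether if the separation permits. TFA rides along on protein ions, so I risk reporting adducts as seasonal glycoforms while missing real, weak ones. My instinct would be to turn up in-source collision-induced dissociation, but the full 100 V can leave the adduct level where it started. AIF can bring it down around tenfold, perhaps because energy transfer is better in the nitrogen-filled cell.

First I need a yardstick. I will follow one intense, one moderate and one weak glycoform, totaling their three largest isotope peaks over their three largest charge states. I will total their satellites likewise, at n × 113.993/z for one to three adducts at charge z. Each condition gets triplicate runs, from which I will log unadducted intensity and the ratio of adducted to unadducted signal.

Next I will run their solvents with AIF off and on. That could be sufficient if the subunits only separate in TFA.

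Then I will try AIF with 0.05% difluoroacetic acid (DFA) as the sole additive, which should leave almost no adducts. The offsets become n × 96.002/z, and I must pick charge states afresh each time because DFA adds about one charge. I expect earlier, less separated peaks. Doubling DFA could restore the separation but sacrifice faint species. Halving TFA might boost signal, but neither that nor mixing the acids would clear the satellites.

The winning condition will be whichever yields the most clean, non-overlapping glycoform isotope patterns above 10,000 in every replicate.

Before trusting it, I will check whether AIF increases sialic acid loss of 291.095 Da, since similar charge envelopes are only indirect comfort. The basis for all this is slim, and source activation helps on some instruments, so it deserves one paired test too. My report will call the compositions tentative, because mass alone cannot confirm them.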